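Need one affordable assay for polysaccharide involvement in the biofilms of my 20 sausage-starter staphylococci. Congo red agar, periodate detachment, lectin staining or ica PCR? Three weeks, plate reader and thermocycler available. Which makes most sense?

Periodate detachment makes most sense, because it can show that the biofilm depends on polysaccharide. PCR only shows gene carriage and can miss divergent ica genes in starter species, Congo red is unreliable, and lectins also bind cell walls.

Grow quadruplicate 200 µl cultures in TSB with 1% glucose for 24 to 48 hours at 30°C. Wash, then add 250 µl of fresh 10 mM sodium metaperiodate in acetate buffer at pH 4.5, or buffer alone, for two hours in the dark. Wash, stain with crystal violet and compare, including S. epidermidis RP62A as a positive control.

Losing over half the stain across three runs suggests polysaccharide involvement, which dispersin B can confirm as PNAG if funds allow. Periodate can miss PNAG-dependent S. epidermidis biofilms despite a working control. This varies between labs and may not apply to starters, so check resistant biofilms with dispersin B or report them as undetermined. Screen for biofilm first, since some starters make too little to score.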